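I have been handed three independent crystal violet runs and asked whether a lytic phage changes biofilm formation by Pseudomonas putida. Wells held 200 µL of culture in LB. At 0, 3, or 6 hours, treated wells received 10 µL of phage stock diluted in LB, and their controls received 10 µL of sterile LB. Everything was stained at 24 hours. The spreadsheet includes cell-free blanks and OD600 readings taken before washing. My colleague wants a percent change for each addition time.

Normally I would divide treated wells by control wells, which misleads if the control addition itself changes the biofilm. That can happen with heat-inactivated phage stock. It may increase attached biomass, and the enlarged denominator then conceals stimulation and overstates removal. With such a design, I would divide by wells given plain medium and analyze the heated stock as another treatment.

What went into these controls? They got sterile LB, at the same time and in the same volume as the phage. They contain no lysate, heated or otherwise. The denominator is already the one I want, so the ordinary calculation stands.

1. I will subtract each plate's blank from its crystal violet readings.
2. Within each run and addition time, I will average the phage wells to get P and the LB wells to get U.
3. I will calculate 100 × (P − U) / U. Positive values mean more attached biomass, and negative values mean less.
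4. For each addition time, I will report the three run values with their mean and spread.
5. I will set the OD600 readings alongside them. Staining can rise while planktonic cells decline, so an increase would not prove that infection failed. If anything surprises me, I will suggest microscopy for dead cells and extracellular DNA.

I will describe the result as the effect of the phage preparation, since the stock contains debris as well as particles. Separating those would take purified phage or phage-free lysate, which goes beyond this request.

Reports on heated stock are mixed anyway. If we ever consider it as a control, we should first check that its signal divided by that of LB wells is close to one. Today's analysis needs no extra wells or correction, and I can start on the blanks.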